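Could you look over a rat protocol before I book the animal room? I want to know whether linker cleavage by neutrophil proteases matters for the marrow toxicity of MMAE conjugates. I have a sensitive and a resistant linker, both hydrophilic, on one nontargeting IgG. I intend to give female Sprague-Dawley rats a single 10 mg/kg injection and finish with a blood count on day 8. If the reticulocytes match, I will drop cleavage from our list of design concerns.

A tie on day 8 would lead you to call the linkers equivalent when they may be far apart. Both members of a matched hydrophilic pair can leave reticulocytes close to control at that point. Yet after four weekly injections, the sensitive one depletes marrow markedly and the resistant one barely does. Book the room for a month.

Start at the bench. Keep the antibody identical, match hydrophobicity, and load about four drugs per antibody. Stereoisomeric linkers are a practical way to get such a pair. For the cleavage assay, make conjugates with eight drugs per antibody and digest them at 500 ng/µL with 10 ng/µL neutrophil elastase or proteinase 3, for 2 hours at 37 °C and pH 7.5. Confirm the difference by mass spectrometry. Also incubate fluorescently labeled conjugates in plasma at 37 °C for 96 hours, and use size-exclusion chromatography to confirm similar amounts of high-molecular-weight species. Unequal binding would confuse the comparison.

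Then set up a vehicle group and two conjugate groups. I would use five or six rats in each, although three can show a large effect. Dose intravenously at 10 mg/kg on days 1, 8, 15 and 22. Confirm that antibody exposure is alike, and assay unconjugated MMAE, which should be higher with the sensitive linker.

Take neutrophil and reticulocyte counts on day 8 before dosing, then on days 23 and 29. You will also need day 5 if you want to say the injury is delayed, because a count at one week could miss a dip and rebound. Collect sternum and femur on day 29 and have their myeloid and erythroid cellularity graded. Should both conjugates cause severe depletion, a lower dose is the first thing I would try.

Keep cleavage among your design concerns, and let the late counts and marrow sections decide its place.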